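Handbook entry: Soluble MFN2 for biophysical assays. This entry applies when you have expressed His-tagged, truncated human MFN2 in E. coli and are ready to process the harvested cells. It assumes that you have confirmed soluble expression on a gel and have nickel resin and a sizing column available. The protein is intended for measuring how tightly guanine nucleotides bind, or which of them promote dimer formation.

Purify MFN2 in very high salt, and withhold magnesium until gel filtration. The familiar 400 mM salt with 5 mM MgCl₂ yields mostly dimers and leaves host nucleotide in place, blocking sites and concealing induced assembly. Through step 4, keep solutions magnesium-free, at pH 7.5 and 4 °C, with 2.5 mM β-mercaptoethanol.

1. Resuspend and lyse cells in 1 M NaCl, 50 mM HEPES, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I. Omitting magnesium favors nucleotide release, while salt is thought to weaken bridges between subunits.
2. Bind to Ni-NTA and wash in 1 M NaCl, 20 mM HEPES and 30 mM imidazole, which carries freed nucleotide away. Elute in the same solution with 300 mM imidazole.
3. Dialyze overnight in 800 mM NaCl and 20 mM HEPES, since GDP leaves slowly. Include protease for a cleavable tag.
4. If you cleaved, remove the protease and return the sample to Ni-NTA in dialysis buffer. Recover it with wash buffer, leaving tagged material behind.
5. Run gel filtration in 150 mM KCl, 5 mM MgCl₂, 20 mM HEPES and 1 mM DTT to restore binding conditions. Omit DTT for calorimetry.
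6. Examine a denatured portion by ion-pair reversed-phase HPLC at 254 nm, because size cannot reveal occupancy. If GDP or GTP persists, longer high-salt washing and dialysis are sensible but unproven remedies.
7. Verify a mass around 50 kDa by gel filtration with light scattering, to exclude existing dimers.
8. Test function by holding 50 µM protein with 500 µM ligand at room temperature for two hours. GTP and GDP·BeF₃⁻ should produce dimers, whereas GDP, GTPγS and GMPPNP should not.

Always change both salt and magnesium, as their individual importance is unknown. The recipe rests on a single construct and its point mutants, so steps 6–8 matter especially for new truncations. Skip the treatment for MFN1, or when you want the post-hydrolysis dimer.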